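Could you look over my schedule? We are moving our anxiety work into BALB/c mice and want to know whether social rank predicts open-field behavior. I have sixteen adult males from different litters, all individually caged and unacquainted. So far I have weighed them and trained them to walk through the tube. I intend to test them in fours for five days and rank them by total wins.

A tube contest can reveal a relationship, but it seems too brief to create one. Your strangers may still be trading wins after a week, so build in territorial experience.

1. Form quartets matched within two weeks of age and about two grams. Keep them individually caged, starting five to seven days beforehand.
2. Under dim red light, let each male visit each groupmate's cage for 30 to 60 minutes. That makes twelve encounters per quartet over about six days. Supervise them and stop injurious fights.
3. Time fleeing, avoidance, curling up and upright fending. Divide each male's time by the pair's total. Expect larger shares to predict lower rank, and don't rely on attacks or small weight differences.
4. Hold two tube round robins daily for at least a week, reversing the order in the second.
5. Start the open field only once ranks hold for four round robins.

This approach comes from C57BL/6J males in one laboratory, and findings elsewhere are mixed. Validate it in BALB/c by checking that winners repeat more often than in simulated coin-flip contests.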